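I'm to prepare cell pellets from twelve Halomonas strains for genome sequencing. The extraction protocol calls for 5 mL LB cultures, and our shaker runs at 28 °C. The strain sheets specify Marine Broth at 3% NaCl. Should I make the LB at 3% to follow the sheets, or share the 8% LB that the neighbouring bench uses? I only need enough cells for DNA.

Following the sheets sounds safer, but it lifts one number out of a complete recipe. A level that suits an organism among one set of ingredients needn't suit it among another. Here the 3% belongs to Marine Broth, and Halomonas often needs more NaCl in LB, though the reason is unknown. I could end up short of pellets and waste weeks looking for a missing mineral.

So I'll take the 8%, which suits about four strains in five and often supports those that fail at their listed low salt. I'll check that it contains 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Each strain also gets a fallback tube of 2% LB and a Marine Broth viability control. I'll allow 14 days from frozen stock, subculture in whichever LB works, and label each pellet with both medium and NaCl concentration.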